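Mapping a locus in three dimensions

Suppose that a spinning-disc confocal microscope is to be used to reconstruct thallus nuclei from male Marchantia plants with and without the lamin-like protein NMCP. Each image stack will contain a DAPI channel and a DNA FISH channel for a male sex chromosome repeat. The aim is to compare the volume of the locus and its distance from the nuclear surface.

Prepare both genotypes in 0.1% formaldehyde (125 µL of 16% stock in a final 20 mL), matching time and temperature, before isolating nuclei. Routine fixation conceals this repeat in the mutant while leaving it visible in wild type, and the lighter treatment restores detection. Whether stronger fixation selectively obstructs hybridization or dims an already diffuse signal is unsettled.

Measure only nuclei with intact DAPI outlines, and report what fraction contain signal. Should the mutant stacks remain empty, probe chromosome spreads beside a wild-type male before inferring a deletion.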